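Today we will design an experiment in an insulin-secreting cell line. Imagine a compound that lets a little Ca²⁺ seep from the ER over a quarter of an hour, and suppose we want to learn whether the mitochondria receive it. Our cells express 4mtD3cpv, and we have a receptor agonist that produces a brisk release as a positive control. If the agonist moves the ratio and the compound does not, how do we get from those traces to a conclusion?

Begin by asking what the control has tested. It shows that the probe reports a large, fast event, which leaves open whether it would report a small, gradual one. In a cultured cardiac line, a slow drug-induced leak can raise the signal of another matrix probe, mito-R-GECO1, while 4mtD3cpv stays flat and responds perfectly well to ATP. Our cells might rank the probes differently, so we treat this as a risk and test it.

Why might they disagree? The likely answer is sensitivity, with listed Kd values of about 0.14 µM for mito-R-GECO1 and 0.6 µM for 4mtD3cpv. But R-GECO1 also responds to pH, which a drug may shift.

First, use an ER sensor to confirm release and establish a dose and time course for these cells.

Second, prepare sister coverslips with each matrix probe. The cardiac recipe offers a starting point: 2 µg of plasmid per well of a six-well plate, 48 hours ahead.

Third, image every 5 seconds at room temperature in Ca²⁺-free buffer with 1 mM EGTA. Collect a baseline and add the compound while recording, because preincubation asks a different question. Run the positive control separately, and finish with 1 µM ionomycin.

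Fourth, subtract background and divide each red trace by its own baseline. We have given up ratiometric correction, so compare it with vehicle added at the same moment and followed for the same duration.

Fifth, record matrix pH under the same treatment.

Keep 4mtD3cpv for large transients, for anything it already detects, and for resting levels in separately treated dishes, where raw red brightness would depend on expression.

Now we can decide. If both probes see only the agonist, despite verified release and a dose titration, report no detectable transfer. If only the red probe sees the compound, conclude that matrix Ca²⁺ rises once pH is excluded or blocking the mitochondrial Ca²⁺ uniporter removes the response.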